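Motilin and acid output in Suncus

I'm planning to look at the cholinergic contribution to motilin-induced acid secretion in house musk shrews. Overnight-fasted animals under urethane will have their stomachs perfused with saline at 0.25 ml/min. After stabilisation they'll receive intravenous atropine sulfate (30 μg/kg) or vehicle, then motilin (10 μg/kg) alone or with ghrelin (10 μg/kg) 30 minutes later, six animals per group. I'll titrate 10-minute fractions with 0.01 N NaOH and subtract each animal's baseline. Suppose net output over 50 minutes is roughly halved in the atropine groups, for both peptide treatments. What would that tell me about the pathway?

Atropine blocks muscarinic receptors, so a smaller response means that acetylcholine acting at those receptors contributes to the acid output the peptides evoke. The vehicle groups share the anaesthesia, perfusion and injections, so those cannot explain the difference.

The main thing to weigh is whether atropine could simply lower basal secretion and make the net response look smaller. Basal output under urethane is usually low, leaving little to remove compared with a clear stimulated response. You also have 30 minutes between atropine and peptide, so taking the baseline from the last fractions before the peptide accounts for any such shift. That is unlikely to explain a halving.

A similar proportional fall with motilin alone and with motilin plus ghrelin suggests that the combined response relies on muscarinic signalling to a similar degree. Atropine given intravenously does not locate that step, which could involve vagal or enteric neurons driving parietal cells directly or supporting histamine-mediated secretion. The remaining half is the response that persists at this dose, and you would need to show that the dose fully blocks a muscarinic agonist before calling all of it non-cholinergic.

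Provided the difference is clear against the scatter among six animals, you could conclude that motilin-induced acid secretion, with or without ghrelin, depends in substantial part on a muscarinic cholinergic pathway, with about half of the response sensitive to atropine under these conditions.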